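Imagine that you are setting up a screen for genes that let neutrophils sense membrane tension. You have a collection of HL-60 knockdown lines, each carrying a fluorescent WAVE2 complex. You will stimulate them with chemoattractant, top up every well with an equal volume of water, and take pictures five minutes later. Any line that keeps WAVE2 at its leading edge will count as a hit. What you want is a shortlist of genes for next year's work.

Now, what would normal cells do in that well? They might score as hits too. Stimulated HL-60 cells can ride out a fall from 280 to 140 mOsm with their polarity preserved and no detectable gain in tension. You would be calling cells insensitive to a stimulus they may never have received. At 70 mOsm, expect tension to roughly double and the fronts to collapse.

So calibrate before you screen. Give control cells one, two or three volumes of water, all at the same chemoattractant concentration. With an atomic force microscope, pull membrane tethers from individual cells before dilution and again five minutes later. Apparent tension goes as the square of tether force. Screen at the weakest shock that reproducibly increases that force, and verify that it displaces WAVE2 in controls.

Please do check this yourselves, because the half-strength result rests on little data and not every lab agrees.

Then retest your hits by stretching their substrate. Measure their resting tensions as well, since a severe shock can bring different genotypes to a similar value.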